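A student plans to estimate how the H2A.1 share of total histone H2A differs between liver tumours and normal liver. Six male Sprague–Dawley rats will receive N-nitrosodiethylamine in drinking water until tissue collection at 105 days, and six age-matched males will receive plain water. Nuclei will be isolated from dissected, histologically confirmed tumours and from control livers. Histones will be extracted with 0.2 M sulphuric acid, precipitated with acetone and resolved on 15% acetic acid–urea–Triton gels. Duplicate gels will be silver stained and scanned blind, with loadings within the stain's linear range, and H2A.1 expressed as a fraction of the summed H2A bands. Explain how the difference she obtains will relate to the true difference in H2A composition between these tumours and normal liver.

I'll start with what the gel measures. Triton binds histones according to their hydrophobicity, allowing H2A.1 and H2A.2 to separate. Both should extract and precipitate similarly, and taking a fraction within each lane cancels loading and overall recovery. Silver could stain the variants slightly differently, but with such similar proteins in the linear range, I'd expect only a small scaling error.

I wonder whether continuing nitrosamine exposure could raise H2A.1 temporarily, independently of the tumour state. Bulk histones turn over slowly, so a brief chemical response would have to replace a substantial part of the chromatin to mimic a clear shift. Sustained injury and regeneration could contribute, but a tumour's histones were largely deposited during its own growth. More importantly, any exposure-driven change would still be part of these tumours' real composition at day 105. It would affect the explanation without biasing the measurement. Adjacent liver or a withdrawal group would be needed only to claim tumour specificity or persistence.

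Then I consider stromal and inflammatory nuclei, which could dilute a change in the tumour cells. They would have to dominate to hide a substantial shift, which is unlikely in dissected, histologically confirmed tumours.

I therefore expect her difference to track the true tissue-level difference in direction and approximate size, most likely showing a higher H2A.1 share in tumours. She can average the duplicate gels for each rat and report the difference in percentage points, understanding H2A.1 as an electrophoretic class containing several closely related gene products.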